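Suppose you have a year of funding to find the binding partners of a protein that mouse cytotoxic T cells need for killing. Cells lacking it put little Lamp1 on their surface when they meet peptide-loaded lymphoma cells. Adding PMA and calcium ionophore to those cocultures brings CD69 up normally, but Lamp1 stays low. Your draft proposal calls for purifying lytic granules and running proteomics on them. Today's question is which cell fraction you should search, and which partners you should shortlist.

Test adhesion before you choose a fraction. Your proposal assumes that whatever the drugs cannot rescue belongs to the granule. But they only get you past the TCR. Strong secretion still needs integrins gripping the target, so a cell without talin would give you these same data, and you could spend your year on the wrong organelle.

Run four conditions for 90 minutes: medium, drugs, targets, and drugs with targets. Subtract the drugs-only Lamp1 signal from the combined signal. If only that increment is lost, think contact. If the drugs-only response falls, and controls are well above background, think secretion.

Then mix dye-labelled T cells and targets one to one, spin, incubate, fix, and ask by flow what fraction of all T cells carries a target. If it is low, examine ICAM-1 binding and pulling on DNA tension probes. Failure there puts integrin-associated proteins on your shortlist. Purify granules once contact proves sound.

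Laboratories have had mixed results on this, so see whether blocking LFA-1 removes the increment in your own control cells.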